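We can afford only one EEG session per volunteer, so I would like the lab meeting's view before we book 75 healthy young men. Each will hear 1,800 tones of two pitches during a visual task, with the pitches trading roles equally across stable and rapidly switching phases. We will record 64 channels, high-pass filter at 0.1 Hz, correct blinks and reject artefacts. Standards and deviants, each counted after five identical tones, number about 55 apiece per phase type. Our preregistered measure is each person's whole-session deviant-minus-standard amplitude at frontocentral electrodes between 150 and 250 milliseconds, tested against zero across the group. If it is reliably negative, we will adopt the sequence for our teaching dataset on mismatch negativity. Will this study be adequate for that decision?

About 55 deviants per phase type sounds thin, but is that the number that matters? The preregistered measure pools the session, giving about 110 deviants and 110 standards, or perhaps 90 each after rejection. If single-trial noise in the window average is around 8 microvolts, each person's difference has an error of 8 times the square root of 2/90, or 1.2 microvolts. Adding a microvolt of true variation between people gives a spread near 1.6, and a standard error across 75 volunteers of 0.18. A modest mismatch negativity of one microvolt would stand more than five standard errors from zero.

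Could rapid switching dilute it too much? Each counted deviant follows five identical tones, which is enough to establish a local regularity. Even if a stable-phase response of 1.5 microvolts vanished entirely during switching, the average would be 0.75, still about four standard errors. Comparing phases or classifying individuals would be harder, but your decision requires neither.

Might the difference merely reflect pitch? Each pitch serves equally in both roles, so fixed acoustic differences cancel. Adaptation to repeated tones can contribute, but it is part of the conventional deviant-minus-standard response, and adopting a teaching sequence does not require separating it from prediction error.

Could the recording distort the effect? A 0.1 Hz high-pass filter has a time constant of about 1.6 seconds, far longer than a deflection lasting a tenth of a second, so attenuation should be negligible. Blinks are corrected, the visual task limits attention-related overlap, and the electrodes and window match where the response normally appears.

Yes, I am confident that one session per volunteer is adequate for this decision. Go ahead and book them as planned.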